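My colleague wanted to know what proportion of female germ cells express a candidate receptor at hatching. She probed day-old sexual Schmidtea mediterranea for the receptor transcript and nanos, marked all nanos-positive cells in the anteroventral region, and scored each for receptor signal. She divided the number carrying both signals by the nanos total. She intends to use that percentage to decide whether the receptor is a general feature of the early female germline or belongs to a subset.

The denominator needs fixing before she decides. Roughly three in five anteroventral nanos cells at this age lack piwi-1 and are probably somatic, so a receptor present in every germ cell could appear to mark a minority. She should repeat the stain with piwi-1 added, confirm that neighboring neoblasts label clearly, and score single sections. The proportion she needs is triple-positive cells divided by all cells positive for both nanos and piwi-1. Using klf4l to define the denominator would omit almost half of the female germ cells.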